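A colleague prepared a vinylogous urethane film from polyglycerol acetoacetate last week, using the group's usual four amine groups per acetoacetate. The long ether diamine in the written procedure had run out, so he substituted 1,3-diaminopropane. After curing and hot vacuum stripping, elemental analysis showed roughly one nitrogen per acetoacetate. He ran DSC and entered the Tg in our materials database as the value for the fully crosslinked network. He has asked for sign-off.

Remake the film at 1.0–1.2 amines per acetoacetate before approving this entry, and add several feeds up to 2.5. His value probably lies on the falling side of a Tg maximum.

The written procedure tolerates excess because a long diamine hanging from one site can still become a crosslink during stripping. The substitute has another route available. Its three spacer atoms, two nitrogens and one enamine carbon can form a six-membered aminal, which appears to persist through heating while tying no chains together.

The elemental result cannot settle the matter. A ring holds two nitrogens on one site, and a bulk average says nothing about which sites are connected. He should compare swelling or rubbery modulus across the old and new films, with an ether diamine control once it is restocked.

Because the mechanism is inferred, he should also compare infrared spectra before and after stripping. Recovery of the 1739 cm⁻¹ ester band, accompanied by absorption near 1238 cm⁻¹ and no ketone band, would support it. Meanwhile, the entry should state the feed and omit "fully crosslinked."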